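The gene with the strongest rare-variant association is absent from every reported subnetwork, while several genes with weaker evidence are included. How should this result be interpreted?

This is usually normal behaviour, and it does not weaken the association. Network methods look for groups of connected genes that collectively carry signal. A strong gene with no associated neighbours can end up alone and fall below the minimum reported subnetwork size, while several modest genes that interact are reported together.

First, search for the gene in the network's index and in the scores the program actually loaded. If it is missing, check for an outdated symbol, an identifier mismatch or an input filter, then correct that and rerun. A p-value rounded to zero can also give an infinite log score that gets dropped, in which case use a finite cap. Some proteins simply have no recorded interactions, particularly poorly studied ones, and the analysis can say nothing about those.

If the gene is present with the right score, look at its neighbours. A few partners with low scores suggest an isolated signal. Hundreds of partners suggest a hub, whose score can be spread too thinly for any connection to survive in methods such as HotNet2. Inspecting the smaller components and more permissive thresholds will show whether it narrowly missed inclusion, and a second network will show whether the result depends on the database. Treat these as sensitivity checks, since tuning settings until the gene appears would undermine the statistics.

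The weaker genes are candidates partly because of their position. They may share a real signal that individual tests lacked the power to detect, or they may just be well-connected bystanders. Rerunning the pipeline with permuted case-control labels helps distinguish these, because bystanders tend to keep appearing.

Judge the top gene on its own evidence, including exome-wide significance, carrier counts, read quality and whether one variant or sequencing batch drives the result. If it holds up, report it as the main finding and put it first for replication, with the subnetworks as additional hypotheses.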